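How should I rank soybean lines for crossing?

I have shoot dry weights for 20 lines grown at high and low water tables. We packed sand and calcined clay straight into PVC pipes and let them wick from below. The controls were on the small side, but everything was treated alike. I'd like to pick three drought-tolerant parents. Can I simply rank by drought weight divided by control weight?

That ratio needs healthy controls, and yours may be compromised. In unlined PVC, wick-watered soybean can become stunted and shallow-rooted, and you cannot assume this cancels across treatments or lines. The evidence covers one system and supplies no correction factor.

Before choosing parents, compare shoot weight and rooting depth in replicated bare pipes and pipes with open-ended polyethylene liners. If they differ, repeat the screen with everything lined, even though you only weigh shoots. First, though, grow plants to maturity in your brand of clay, since even one that wicks well can cause necrosis or early death.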